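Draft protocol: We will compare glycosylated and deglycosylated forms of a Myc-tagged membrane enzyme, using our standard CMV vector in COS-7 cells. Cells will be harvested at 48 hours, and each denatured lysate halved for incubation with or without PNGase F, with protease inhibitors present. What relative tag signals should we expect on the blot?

Comments: Two forms are being compared under one default, which can favour whichever it suits, much as incubation on ice can let an antibody block a human protein while seeming inactive against the mouse version. A shared vector can likewise hold back one coding sequence, creating a gap that disappears in another backbone.

That requires two coding sequences, however. Your forms come from the same transcript and diverge only after lysis, so a second vector would add nothing. Expect similar total signal, with the treated form running faster.

1. Transfect the standard construct.
2. Incubate both halves together and load equal volumes.
3. Quantify each whole band, including any smear.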